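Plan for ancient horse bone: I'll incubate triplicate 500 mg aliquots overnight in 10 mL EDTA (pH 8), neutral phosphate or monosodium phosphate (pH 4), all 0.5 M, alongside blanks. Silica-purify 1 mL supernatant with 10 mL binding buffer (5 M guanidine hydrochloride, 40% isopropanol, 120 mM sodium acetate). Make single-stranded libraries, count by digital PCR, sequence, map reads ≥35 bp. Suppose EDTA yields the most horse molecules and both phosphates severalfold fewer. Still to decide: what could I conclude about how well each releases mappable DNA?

I could conclude that, under these overnight conditions, EDTA releases severalfold more mappable horse DNA than either phosphate buffer. This makes chemical sense, because EDTA dissolves the mineral and frees DNA trapped within it, whereas phosphate mainly displaces DNA from accessible surfaces.

Could the phosphate extracts just bind silica less well? Each supernatant is diluted elevenfold, leaving about 45 mM phosphate or EDTA in roughly 4.5 M guanidine and 36% isopropanol. Those two components dominate binding in every tube, and fragments of 35 bp and longer bind well in such a mixture. There is also 1.2 mmol of acetate against 0.5 mmol of sample buffer, which narrows the pH differences. Binding suffers at alkaline pH, so any remaining effect would tend to penalise the pH 8 EDTA extract. Purification is therefore very unlikely to create a severalfold phosphate deficit.

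I'll compare the digital PCR count multiplied by the fraction of reads mapping to horse at ≥35 bp, per milligram of bone, with triplicate spread and blanks alongside. For total yield, EDTA would be my choice.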